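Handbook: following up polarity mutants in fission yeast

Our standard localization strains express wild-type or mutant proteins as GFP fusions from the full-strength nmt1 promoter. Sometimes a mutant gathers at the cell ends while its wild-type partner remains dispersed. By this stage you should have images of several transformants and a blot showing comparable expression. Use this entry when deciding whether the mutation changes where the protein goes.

1. Reclone both proteins with an unrelated monomeric tag, such as mCherry, changing nothing else. GFP may self-associate where only the mutant becomes concentrated, which matched blots and additional transformants cannot reveal.
2. Verify that the new wild-type fusion functions, since tags can impair activity.
3. Image all four constructs at similar expression, so that dose does not confound the comparison.
4. Interpret accumulation only if both tags show it. If they disagree, immunostain the untagged mutant, because either tag could be misleading.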